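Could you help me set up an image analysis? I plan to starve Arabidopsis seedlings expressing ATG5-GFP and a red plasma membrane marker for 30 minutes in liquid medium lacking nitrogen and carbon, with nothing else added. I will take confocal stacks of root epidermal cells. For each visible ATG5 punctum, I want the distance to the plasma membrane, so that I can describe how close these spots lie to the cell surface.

Imaging will answer this. Membrane fractionation becomes necessary when a loss of puncta is used to argue that recruitment has failed. In starved roots given phenylarsine oxide, for instance, tagged ATG5 looks cytosolic while remaining in the crude membrane pellet. You are locating spots that you can see, and inferring nothing from missing spots or diffuse signal, so the ordinary workflow applies.

1. Image multicolor fluorescent beads with the same objective and settings, and correct any offset between the green and red channels. This matters most, because an offset enters your distances directly.

2. Stagger the seedlings so that each is imaged after the same starvation time. Mount them in the starvation medium without squashing them, and use the same root zone throughout.

3. Collect short, finely sampled stacks with a high-aperture water objective. Acquire the channels together or line by line, since puncta move. Avoid saturation and check for bleed-through.

4. Detect puncta with fixed size and intensity criteria, and locate the center of each.

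5. Trace the plasma membrane along the peak of the red signal, and calculate the shortest distance from each center to it. Favor side walls seen in cross-section, because resolution is poorer along the optical axis.

6. Scatter random points through the cytoplasm of the same cells, excluding the vacuole and nucleus, and measure them identically. The vacuole presses cytoplasm against the cell edge, so even randomly placed spots often lie near the surface.

7. Summarize the distances for each root, treat roots as your replicates, and repeat with independently grown batches. Describe very short distances as proximity, since confocal images cannot resolve direct contact.

Go ahead with the confocal stacks alone, and report the distances of the visible puncta beside those of the random points.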